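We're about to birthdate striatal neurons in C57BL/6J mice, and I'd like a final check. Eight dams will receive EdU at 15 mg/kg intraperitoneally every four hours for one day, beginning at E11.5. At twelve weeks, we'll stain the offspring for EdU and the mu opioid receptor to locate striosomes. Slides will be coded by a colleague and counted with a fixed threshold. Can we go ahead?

Bias in scoring faint nuclei would be most people's first concern, but coded slides and a fixed threshold address it.

I am less sure about committing every pregnancy to an intensive regimen when the result depends on long-term survival. Repeating an intervention closes gaps in coverage while adding to its toll, and tolerance in one background or at one age is no guarantee for another.

The toll here could be the litters themselves. In ICR mice, which are robust mothers, your regimen loses nearly all pups to stillbirth or abandonment at E11.5–E12.5, although about 60% survive it a day earlier. The mechanism is unknown, so I can only suspect the same in C57BL/6J, but all eight pregnancies are at stake.

Establish a schedule that produces weaned pups before trying to maximize labeling. Pilot four injections of 15 mg/kg, six hours apart, which is survivable in ICR at this stage. Record stillbirths and abandonment beside untreated litters, and check at birth that striatal labeling clearly exceeds that from one injection. If losses are heavy, reduce the number of injections and widen the gaps, or use ICR mothers if a hybrid background is acceptable.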